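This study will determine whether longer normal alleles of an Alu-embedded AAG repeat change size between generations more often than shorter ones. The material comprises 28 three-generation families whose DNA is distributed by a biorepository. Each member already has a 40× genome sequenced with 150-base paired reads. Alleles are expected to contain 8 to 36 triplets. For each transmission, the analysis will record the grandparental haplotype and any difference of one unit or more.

Repeat lengths will be measured by deep long-read amplicon sequencing in all relatives analyzed. The existing genomes will establish SNP haplotypes and identify informative transmissions. They will not supply counts, because longer alleles in Alu sequence receive few spanning reads, and routine callers may differ from amplicons in more than half of their carriers. Evidence for that rate is limited to one locus, but such errors would concentrate in our group of interest. Selective retesting would overlook false homozygotes.

Repository DNA will be amplified by long-range PCR from unique flanks, sized on gels and purified. We will seek approximately 3,000 nanopore reads covering the repeat per relative, with the minimum requirement still undetermined. TRGT will use common boundaries for all samples. Conflicts with gels or inherited haplotypes will prompt read-level review for dropout and stutter.

All generations will be processed with a single basecalling model. High coverage leaves systematic counting errors intact, so independent fragment analysis of a subset, including long alleles, will precede any report of exact lengths.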